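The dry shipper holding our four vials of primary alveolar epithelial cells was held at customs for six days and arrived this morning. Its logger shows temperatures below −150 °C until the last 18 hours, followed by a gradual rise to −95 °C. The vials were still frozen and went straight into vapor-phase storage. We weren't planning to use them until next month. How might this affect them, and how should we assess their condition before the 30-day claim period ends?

The cells are probably fine. They spent part of those 18 hours above roughly −130 °C, the glass transition above which slow ice-related damage becomes possible, but −95 °C is still colder than the dry ice on which cells are routinely shipped. I'd expect little or no loss from one such excursion, and if there is any, it should show as poorer attachment or survival after thawing.

Write to the supplier and carrier today, since carrier deadlines can be shorter. Send the logger file, customs dates and lot numbers, and ask the supplier for a test vial replacement or an extension to your planned start. Get their acceptance criteria in writing, and confirm that a test thaw preserves your claim on the rest.

Unless they extend, thaw one vial this week, leaving time for a second. All four had the same exposure, so one is a reasonable test if they share a lot. Use the supplier's exact medium, coating and seeding density, because deviations can void the warranty. Record trypan blue viability and total viable cells, and compare both with the certificate of analysis. Viability above about 70 to 80% is typical, but the lot specification is what counts.

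Dye exclusion misses delayed death, so give more weight to attachment at 24 hours and survival at 48 to 72 hours. Take dated photographs and follow the culture for about a week. As these cells expand poorly and lose their phenotype, don't plan to refreeze them. Use that vial as a pilot for next month instead, including your usual markers and, if you use inserts, barrier resistance.

If the yield meets specification and the cells form a normal monolayer, use the other three as planned. If yield or attachment is clearly poor, claim for all four straight away. For a borderline result, send the data before the deadline and ask the supplier to authorize a second thaw at their expense.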